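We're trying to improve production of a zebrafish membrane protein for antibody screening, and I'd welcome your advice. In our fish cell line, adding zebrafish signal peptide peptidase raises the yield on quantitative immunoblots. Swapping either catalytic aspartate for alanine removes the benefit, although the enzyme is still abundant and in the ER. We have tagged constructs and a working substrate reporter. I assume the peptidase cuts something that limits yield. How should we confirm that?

First build an enzyme that cannot cleave but still has both catalytic aspartates. Those residues can double as part of a binding site that keeps an intact partner from being degraded. Your alanine swaps could each have destroyed that site, even with normal expression and location. So far, you know only that the residues are required.

1. Introduce several substitutions into the conserved PAL motif in transmembrane segment nine. Select one that is normally expressed, reaches the ER and shows no cleavage of your reporter.

2. Co-express your protein with that variant, empty vector, wild type and each alanine mutant. Include an active variant changed close to an aspartate, to test whether merely disturbing the region matters. Run the reporter with every construct.

3. Normalize the yields and work out the fraction of benefit retained: R = (mutant − vector)/(wild type − vector). Use an interval across independent replicates to judge whether R is close to one.

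4. In parallel, immunoprecipitate your protein and divide the associated peptidase signal by the target recovered. Use a related ER protease to assess specificity.

5. Read yield and binding together. Any inactive enzyme that keeps the full benefit shows that cutting is unnecessary. If the PAL variant keeps it while the alanine mutants lose benefit and binding, protection at the active site is the likely explanation. Your idea gains support if all inactive enzymes bind without improving yield. If none binds or helps, the mechanism is unresolved.

6. If protection looks likely, ask whether excess target blocks substrate cleavage by this peptidase while sparing its relative. That would suggest active-site occupancy, though it might occur only during overexpression.

7. Measure target mRNA and protein decay before claiming stabilization, then examine the endogenous proteins after removing the peptidase.

Support for this kind of protection comes from one protein pair, without a structure. Your PAL variant could itself weaken binding, which is why the pull-down is essential.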